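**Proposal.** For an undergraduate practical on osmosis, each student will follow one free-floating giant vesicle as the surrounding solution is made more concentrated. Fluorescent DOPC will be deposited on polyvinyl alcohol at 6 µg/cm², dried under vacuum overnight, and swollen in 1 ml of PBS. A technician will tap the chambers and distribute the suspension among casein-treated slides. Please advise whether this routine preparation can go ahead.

**Review.** The proposal pairs a release technique suited to one medium with growth in another. Such a technique carries over only if the product takes the same form in both. If it instead grows as a crowded, attached layer, the motion that once freed individuals can detach whole patches.

That is what happens to DOPC on this polymer. In 10 mM Tris it makes closed spheres that are easily tapped free. In PBS it makes closely packed hemispheres, and tapping gives dense clusters. Salt perhaps acts through membrane stiffness and the spacing between bilayers. Students would struggle to find a lone vesicle, and could mistake flattening against a neighbor for an osmotic change of shape.

Please revise the preparation to use sparse lipid and gentle flow. Lower the deposit to about 1.3 µg/cm², or 5 µl of 1 mg/ml spread evenly over a 22 mm circle. After an hour's swelling, the technician should gently pipette 200 µl up and down just above the film and dispense with a cut tip. State explicitly that the chambers must not be tapped or sonicated. The yield of this method hasn't been quantified, so inspect a trial slide before the class, and use still less lipid if groups of touching rings appear.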